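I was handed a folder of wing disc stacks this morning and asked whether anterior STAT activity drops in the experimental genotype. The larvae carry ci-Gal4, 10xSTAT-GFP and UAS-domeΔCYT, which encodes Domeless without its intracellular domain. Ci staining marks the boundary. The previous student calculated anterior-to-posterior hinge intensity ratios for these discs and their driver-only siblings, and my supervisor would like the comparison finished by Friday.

Can I trust the denominator? I would doubt it if the anterior expressed RNAi against dome or stat92E. JAK/STAT normally limits expression of Unpaired, so those knockdowns make cells produce extra ligand that they cannot respond to. It escapes and drives posterior signalling above normal, sometimes far enough to turn prospective notum into wing. Dividing by that posterior would overstate the inhibition.

These flies, however, express the truncated receptor. It still binds Unpaired and holds it where the construct is expressed, blocking signalling without a comparable effect next door. The escaping ligand that would spoil the ratio is taken care of, so the student's approach is reasonable.

I will outline matching hinge regions, subtract background and divide anterior by posterior mean GFP for each disc. Then I will compare the ratios between genotypes, treating each disc as one observation. The siblings account for the normal difference between compartments. Some anterior GFP may remain, since this construct can give a milder block than RNAi. I can finish with the existing images.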